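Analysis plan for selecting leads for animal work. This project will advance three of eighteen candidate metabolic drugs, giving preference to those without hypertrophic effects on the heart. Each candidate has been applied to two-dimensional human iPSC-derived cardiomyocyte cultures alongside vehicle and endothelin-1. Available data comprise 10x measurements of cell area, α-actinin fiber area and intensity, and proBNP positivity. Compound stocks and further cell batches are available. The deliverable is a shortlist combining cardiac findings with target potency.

The natural first move is to clear candidates whose images match vehicle and rank them by potency. That could advance the very compounds we want to avoid, because two- to fivefold induction of NPPA or NPPB can escape both proBNP staining and low-magnification morphology. A successful endothelin-1 control offers little protection, since its signal is much stronger. Eligibility will therefore depend on qPCR of all eighteen candidates.

**Exposure.** Cultures aged 30 days or more will receive nontoxic concentrations in serum-free medium for 24 hours. Controls will be vehicle, 100 nM endothelin-1 and the moderate stimulus bryostatin-1 at 10 nM. RNA recovery will be verified before adopting 96-well plates.

**Estimation.** Five independent differentiations will serve as the statistical units, with technical replicates averaged. For each gene, ΔCq equals its Cq minus the mean of ACTB and 18S, and ΔΔCq equals treated ΔCq minus matched vehicle ΔCq. Means and 95% intervals will be calculated on that scale and converted using 2^−ΔΔCq.

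**Classification.** Vehicle variability will determine the threshold, replacing an unvalidated placeholder of 1.5-fold. Clearance requires responses to both positive controls and upper fold-change limits below threshold for both genes. Inconclusive candidates will be rerun. Only cleared candidates will then be ranked by potency.

**Secondary measures.** Perinuclear proBNP will be scored at 24 hours, with brefeldin A added at hour 21. Cytoskeletal intensity and area will be scored at 48 hours. These measures may support a finding of inactivity only if they consistently detect bryostatin-1. Plate acceptance will not require growth, as endothelin-1 can leave cell area static and fiber area near 0.8 times vehicle while intensity reaches 1.3–1.4 times vehicle.

**Limitations.** These imaging expectations rest on little evidence, so a pilot with older cultures and confocal volumes will check for growth in our line. Transcript induction alone will be reported as hypertrophy-associated signaling.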